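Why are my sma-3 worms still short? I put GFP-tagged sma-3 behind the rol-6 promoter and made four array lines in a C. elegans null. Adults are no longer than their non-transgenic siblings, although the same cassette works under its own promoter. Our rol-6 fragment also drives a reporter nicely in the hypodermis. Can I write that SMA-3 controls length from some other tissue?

Your only hypodermal driver comes from a cuticle collagen gene. Both rol-6 and dpy-7 can work in that tissue yet fail to rescue a Smad mutant, so hold that conclusion. Remake the construct with elt-3, expecting partial rescue. Also inject myo-2 and marg-1 versions for pharyngeal expression, with and without your existing plasmid. Compare length gains over siblings across several lines. If adding rol-6 increases the gain, the hypodermis probably contributes. Experience with these promoters varies between labs, so compare them yourself using one cassette and one allele.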